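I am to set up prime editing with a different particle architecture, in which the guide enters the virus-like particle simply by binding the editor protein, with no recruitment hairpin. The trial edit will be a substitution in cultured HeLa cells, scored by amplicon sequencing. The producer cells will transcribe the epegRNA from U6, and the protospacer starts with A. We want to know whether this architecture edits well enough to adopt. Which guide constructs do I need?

A quick test with one conventional guide could blame the architecture for a loss caused by the spacer. By habit I would put a G ahead of that A to suit U6. In particles that recruit guides through MS2, a mismatched extra G lowers editing about three- to fivefold at some targets. That figure comes from very few sites, and whether our loading scheme suffers too is unknown, so I have to measure it.

My starting construct will carry just the 20 bases upstream of the PAM. A second will have G in place of the first A, and a third will carry the 21-base extended spacer for comparison. I must check that the cloning overhang slips in no further G.

I will make and concentrate all three together, apply matched volumes in a replicated dose series, and harvest at 72 hours. The score is the share of aligned reads with the correct edit and no indel, below saturation.

I will judge the architecture on the better 20-base guide, unless the extended one beats it by more than replicate scatter.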